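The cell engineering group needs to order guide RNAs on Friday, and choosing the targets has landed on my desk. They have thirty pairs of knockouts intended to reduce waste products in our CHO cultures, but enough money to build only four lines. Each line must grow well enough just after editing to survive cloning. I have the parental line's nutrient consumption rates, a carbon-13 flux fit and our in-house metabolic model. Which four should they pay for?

The order depends on viability calls, so those have to be sound first. Freshly edited cells plausibly stay near the parental state, and my first instinct is MOMA. Yet both its linear and quadratic distances depend on how our equations happen to be scaled. A reaction entered with tenfold smaller coefficients carries tenfold more flux, making the same chemical change ten or a hundred times as expensive. The solver detours around it, and growth can move either way. With two knockouts the discrepancies accumulate. I could discard our best pair as lethal because of bookkeeping.

I'll use MiMBl, which measures distance in metabolite turnover. Coefficient times flux is unaffected by scaling.

First I'll separate reversible reactions into nonnegative directions in the matrix S and parental fluxes w. Every intracellular metabolite, including cofactors, gets tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. For each pair, I'll shut the disabled reactions and minimize Σₘ(pₘ + nₘ), requiring tₘ(v) − pₘ + nₘ = tₘ(w), nonnegative p and n, Sv = 0 and the bounds. With that distance locked, I'll resolve ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ|, skipping zero references, and read off biomass flux.

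Before ranking, I'll multiply several reactions by arbitrary factors and divide their bounds and references accordingly. Growth and distance must match the original run. If opposing directions are active together and padding turnover, I'll add binary direction variables. Then I'll bracket growth by minimizing and maximizing it at the optimal distance, and repeat everything across other parental fits that the labeling allows.

I'll recommend the four pairs whose growth holds up best across those ranges. I'll also run growth-maximizing FBA and flag disagreements. Both methods miss most genetic interactions, and MiMBl's limited validation is in yeast, so I'll ask for a growth check on the edited pools before anyone starts cloning.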